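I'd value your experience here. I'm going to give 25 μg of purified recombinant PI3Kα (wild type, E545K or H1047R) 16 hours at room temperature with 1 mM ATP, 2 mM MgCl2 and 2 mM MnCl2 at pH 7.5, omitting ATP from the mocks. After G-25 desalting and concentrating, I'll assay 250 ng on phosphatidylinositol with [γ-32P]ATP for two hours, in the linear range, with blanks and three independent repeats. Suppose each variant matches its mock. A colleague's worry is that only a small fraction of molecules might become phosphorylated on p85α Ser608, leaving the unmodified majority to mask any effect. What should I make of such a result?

Your colleague's concern depends on how far the preincubation goes. You have roughly 130 pmol of heterodimer, while even 100 μl of 1 mM ATP supplies 100 nmol, so ATP should not run short. Manganese favours autophosphorylation, and each molecule needs only one transfer to Ser608 in 16 hours. Even a rough half-time of five hours would give nearly 90% conversion. To hide an 80% inhibition within a 10% assay difference, occupancy would have to stay below about 12%. That seems unlikely under such forcing conditions, and purified protein should contain little phosphatase to undo the reaction.

The phosphate is covalent and will stay with the protein through G-25 and concentration. Neither step should select appreciably against the modified form, and loading 250 ng of recovered protein corrects for bulk losses. Carried-over cold ATP could dilute your label, but desalting and using only about a hundredth of the preparation should make that small. It would also have to cancel a real stimulation almost exactly in all three variants. Label transferred to protein during the assay stays out of the extracted lipid product.

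The remaining question is whether the mocks are phosphorylated too, either from the expression host or during the assay. They would need to be mostly modified to erase the contrast. Two hours is much shorter than your pretreatment, and conversion that substantially changed activity would tend to bend the time course, which is linear. Phosphorylation from the host is less predictable, but a Phos-tag gel or mass spectrometry on leftover material would put a number on both arms.

I would read the match as evidence that autophosphorylation has no substantial effect on the lipid kinase activity of wild type, E545K or H1047R under these conditions. Masking by an unmodified majority is an unlikely explanation. Report the treated-to-mock ratios with confidence intervals, ideally alongside occupancy, and keep the claim to basal activity on phosphatidylinositol.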